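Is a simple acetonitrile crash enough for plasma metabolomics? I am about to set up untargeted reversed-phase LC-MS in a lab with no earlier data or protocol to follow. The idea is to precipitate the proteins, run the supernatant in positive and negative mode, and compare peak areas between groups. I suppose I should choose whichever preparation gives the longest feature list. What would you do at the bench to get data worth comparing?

Use acetonitrile, but bring the plasma to 1% (v/v) formic acid first. That raises average signal in both modes and makes replicates agree better, mostly in positive mode. Counting features would steer you wrong, because the plain crash gives slightly more of them while measuring them more weakly and less consistently. Group comparisons depend on how well each peak is measured.

Here is the whole procedure.

1. Prepare 10% (v/v) formic acid in water, and chill your acetonitrile.
2. Put 50 µL of each plasma into a tube. Set up pooled controls and water blanks at the same volume.
3. Add 5.6 µL of the acid to every tube and mix. For other sample sizes, divide the sample volume by nine to get the acid volume.
4. Add four volumes of cold acetonitrile, keeping the interval since the acid the same for all tubes.
5. Vortex, then chill for 30 minutes.
6. Spin at 16,000 × g for 15 minutes at 4 °C, and collect the supernatant for injection.

Step 3 is the one that makes the difference, and the later steps are just a conventional precipitation. The improvement arrives at 1%, so do not skimp, but going as high as 5% buys nothing more.

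You may be tempted by two shortcuts. Putting the acid in the acetonitrile, dosed to 1% of the sample volume, does reduce variability, although not quite as well. Acidifying the finished extract tightens replicates only partly and does not raise signal. The acid may work by freeing hydrophobic metabolites from proteins, but that is unproven, so do not describe your larger peaks as more complete recovery.

Finally, never compare tubes prepared with acid against tubes prepared without it, since preparation would be confounded with biology. As you are starting from nothing, write step 3 into the protocol now and use it from your first sample onward.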